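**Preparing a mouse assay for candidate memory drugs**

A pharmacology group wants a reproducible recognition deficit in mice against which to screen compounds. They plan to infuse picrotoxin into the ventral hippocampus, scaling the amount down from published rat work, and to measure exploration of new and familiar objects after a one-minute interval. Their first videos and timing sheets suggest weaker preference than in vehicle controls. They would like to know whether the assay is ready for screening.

Before screening, establish what the compounds would be reversing. In rats, a ventral dose described as subconvulsive, 150 ng per side, can provoke seizure-related signs in most animals and shorten their inspection of the sample objects. Neither avoiding aversive stress nor dropping to 100 ng reliably prevents this. If mice respond similarly, an anticonvulsant might pass as a memory enhancer. The evidence rests on male rats of one strain, and findings differ among laboratories, so it must be checked in the mice themselves.

The most important step is a dose pilot at the intended site. Observe each animal from infusion until testing ends, particularly between 5 and 30 minutes. Log body shakes, facial twitches, wild running, clonic movements and postural loss, and lower the dose if any appear. Score the existing videos too. Ruling out nonconvulsive seizures takes electrical recording.

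Next, specify exclusions in advance, including convulsions and less than 5 seconds of exploration in either phase. Tabulate signs for all infused mice, and ask whether retained animals with more signs perform worse. Compare sampling time and line crossings across treatments. The rough rat guide of 30 seconds of sampling does not make unequal exposure harmless.

Then calculate the discrimination index, (novel − familiar)/(novel + familiar), and test the difference between groups. Follow with the treatment-by-object interaction on raw seconds and a comparison for each object. Forgetting predicts more attention to the familiar object, while neglect of the new one may reflect changed salience.

Finally, include counterbalanced muscimol inactivation at a piloted dose. Silencing the dorsal hippocampus can impair rats after just one minute, so a brief interval cannot be assumed to bypass it. If ventral disinhibition impairs performance while ventral silencing spares it, suspect interference with connected regions.

The assay is most credible when the deficit survives in sign-free animals that sample normally. Until then, describe it as measuring impaired novelty preference, with the confounds stated.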